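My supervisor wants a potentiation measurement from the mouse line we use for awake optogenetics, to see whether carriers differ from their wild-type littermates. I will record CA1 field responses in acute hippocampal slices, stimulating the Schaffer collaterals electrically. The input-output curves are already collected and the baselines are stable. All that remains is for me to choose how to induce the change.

Most people would reach for theta-burst, and so will I. Doubt arises when slice recipes move into awake animals, where labs' results conflict and each preparation needs checking. In mouse orbitofrontal input to dorsomedial striatum, sparse evidence suggests that theta-burst and 5 Hz barely register, although prolonged 60 Hz strongly depresses responses. But I am using hippocampal slices, where theta-burst is thoroughly established. I will induce as usual, follow field slopes for an hour, normalize them to baseline, and compare genotypes using one average per mouse.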